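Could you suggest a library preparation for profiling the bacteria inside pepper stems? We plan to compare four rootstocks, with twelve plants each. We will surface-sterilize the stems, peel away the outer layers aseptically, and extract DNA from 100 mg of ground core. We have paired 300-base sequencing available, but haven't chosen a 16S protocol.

Surface contaminants are what most people would ask about, but sterilizing and peeling should deal with those. I would think more about extracting a tiny population together with its enormous host. A broad assay picks up related molecules from both, and the more plentiful source can crowd out the other.

Pepper plastids and mitochondria descend from bacteria and retain similar rRNA genes. They could take most of your reads, leaving too few to distinguish the rootstocks.

Begin with the chloroplast-discriminating V5–V7 pair 799F/1193R, and cut the bacterial band away from the longer mitochondrial one. Experience varies between labs, from almost purely bacterial reads in poplar and olive to over 90% host in tomato galls, so I can't promise anything for pepper. Sequence a few stems and classify the reads before preparing the rest.

If host reads are scarce, keep that protocol. If they remain high, see which organelles are responsible: galls can benefit from blocking both, whereas a mitochondrial blocker can suffice in wheat leaves. Order oligos matching those pepper rRNA genes exactly and bacteria poorly, with a 3′ C3 spacer and a melting temperature above the primers'. Put them in the first PCR, initially at 1–2 µM against 0.2 µM primer, and resequence about three extracts both ways to check for enrichment and lost taxa.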